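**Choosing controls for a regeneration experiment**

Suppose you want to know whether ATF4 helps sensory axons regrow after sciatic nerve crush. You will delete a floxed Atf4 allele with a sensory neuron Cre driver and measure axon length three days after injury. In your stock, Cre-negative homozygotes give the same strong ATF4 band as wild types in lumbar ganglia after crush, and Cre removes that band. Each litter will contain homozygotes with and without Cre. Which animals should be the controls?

Use the Cre-negative homozygous littermates. Such mice make poor controls when the floxed allele disables the gene before recombination, because both groups are then deficient. That happens in at least one colony carrying Atf4 allele MGI:4360510, whose homozygotes induce no detectable ATF4 in injured ganglia. The test is to compare induced protein with that of true wild types and then confirm its loss after Cre. Your stock meets both conditions, in the tissue and with the injury you will study. Go ahead and compare axon lengths between Cre-positive and Cre-negative littermates.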